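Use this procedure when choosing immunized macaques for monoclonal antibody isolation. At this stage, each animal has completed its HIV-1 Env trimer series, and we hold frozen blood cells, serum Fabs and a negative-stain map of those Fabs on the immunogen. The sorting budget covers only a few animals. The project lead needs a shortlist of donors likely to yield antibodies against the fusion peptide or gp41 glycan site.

A polyclonal map shows only the antibodies detectable on the trimer used, and conserved gp41 responses can be invisible on the immunogen itself. Shortlisting from that map could discard useful donors.

1. Choose a related, stable, native-like trimer absent from the vaccination schedule. Confirm site conservation and serum ELISA binding, because it must capture cross-reactive antibodies.
2. Map every candidate on both trimers, including apparent nonresponders, whose ranking could change most. Incubate 15 µg of each trimer separately with 0.5–1 mg Fab overnight, then purify by size exclusion.
3. Collect similar particle counts and note disassembly, since both can affect detection.
4. Shortlist from the union of each animal's epitopes. Either probe can miss responses, so a clear site on one is sufficient.
5. Before excluding a donor, run a competition or epitope-mutant binding assay, because two negative maps do not prove absence.
6. Compare the repeated immunogen map with the original. Evidence for the second probe's benefit is sparse, and this helps show whether resampling alone adds sites.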